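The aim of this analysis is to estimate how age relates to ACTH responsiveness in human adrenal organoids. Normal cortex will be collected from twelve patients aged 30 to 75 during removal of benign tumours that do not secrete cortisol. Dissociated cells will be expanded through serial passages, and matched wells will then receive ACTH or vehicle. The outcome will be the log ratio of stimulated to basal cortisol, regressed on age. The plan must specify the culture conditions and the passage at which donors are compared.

A hasty estimate from routine Matrigel cultures would describe only the few cells that remain, because primary adult human adrenocortical cells grow adherently in that gel and most are lost at passaging. In suspension, they assemble into passageable organoids that raise their cortisol output in response to ACTH. Growth is rapid until about passage three and then slows markedly. We will therefore seed every donor's cells without matrix, at 30,000 per well in low-adhesion 24-well plates, and fit the age model to measurements taken at passage two.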